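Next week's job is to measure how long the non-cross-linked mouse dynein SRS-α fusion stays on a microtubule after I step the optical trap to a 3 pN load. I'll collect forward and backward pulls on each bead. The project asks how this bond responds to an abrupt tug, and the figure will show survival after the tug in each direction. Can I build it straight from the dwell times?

I would need slow ramps alongside these jumps if I were claiming that directional grip belongs to the protein however it is loaded, since this fusion's asymmetry shows up in jumps and is undetectable in ramps. But the abrupt tug is my subject, and jumps deliver exactly that. A gradual pull would answer a different question.

So I'll go ahead. I'll sort dwell times by direction, plot the survival curves and fit release rates, expecting forward to be faster. The caption will give the plateau force, rise time and event selection rules.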